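It is tempting to call a worm species resistant when frozen parasite spores fail to infect it but still infect the control host. However, storage probably weakens the spores, through freezing or age, so barely susceptible hosts get missed.

Similarly, serum is routinely heated before cell culture. The signalling protein Wnt3a is still plentiful in the resulting medium, but less travels with its carrier, afamin, which heating probably damages.

Both preparations seem normal after routine heating or frozen storage that has probably removed something.

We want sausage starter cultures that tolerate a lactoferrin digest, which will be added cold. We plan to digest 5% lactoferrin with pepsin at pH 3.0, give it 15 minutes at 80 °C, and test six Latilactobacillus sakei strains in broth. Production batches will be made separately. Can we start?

Here too, treated material represents material that may never be treated, and could understate what it does.

- Freezing spores or heating serum matches the 80 °C step.
- Infectivity or carrier binding matches antibacterial activity.
- The falsely resistant worm matches a falsely tolerant starter, which an unheated batch might suppress.

Change the stop first. Heat-stopping pepsin can cost a lactoferrin digest about twentyfold in potency, though the size may vary by strain. Its peptide lactoferricin withstands heat, but other components may supply the activity. Instead, add 1 M NaOH gradually until the pH stays at 8.0. Test every starter against this unheated digest, with a salt-matched enzyme blank.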